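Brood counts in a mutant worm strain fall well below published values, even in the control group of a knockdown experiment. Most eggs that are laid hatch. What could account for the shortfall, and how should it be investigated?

Because the controls are also low, my best bet is the culture conditions or counting method. Published broods usually come from worms on OP50 at 20°C, and mutants can behave differently on HT115 and RNAi plates. Good hatching points to fewer eggs being produced, laid or counted.

- Conditions may be reducing fertility. Check the temperature at the incubator shelf, and use worms kept fed and uncontaminated for three generations.
- Progeny may be missed. Single out L4s, transfer them daily until laying stops, and count offspring two days after each transfer.
- Mothers may be lost early. Record those that bag, burst or crawl off, and check whether the published counts excluded them.
- The strain may have changed, or carry a background mutation that is nearly silent on OP50 but harmful on HT115. Confirm the genotype, then thaw an early stock or outcross, retesting on HT115.

To separate these, run the mutant and N2 side by side on OP50 and control RNAi plates, with 10 to 15 animals each. Start from bleached eggs, since a little OP50 can mask a diet-dependent defect. N2 should give roughly 250 to 300 progeny on OP50 at 20°C. Low N2 counts implicate conditions or counting, while a drop in both strains only on RNAi plates implicates the food or additives. If only the mutant drops there, test a comparable independent allele on HT115, where normal broods would implicate your strain's background. If only the mutant is low on both, suspect the stock. Many unfertilized oocytes early in laying suggest a sperm problem.

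If a fresh thaw and an independent allele are equally low and N2 is normal, use your matched control as the baseline.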